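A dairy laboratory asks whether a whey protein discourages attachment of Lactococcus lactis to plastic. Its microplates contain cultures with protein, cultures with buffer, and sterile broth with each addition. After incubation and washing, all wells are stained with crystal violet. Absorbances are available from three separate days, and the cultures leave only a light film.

An added protein can cause more staining in sterile broth than it does among bacteria, so its background need not be additive.

**1. Which comparison should the laboratory make?**

It should plot all four raw groups, then blank both cultures against sterile broth with buffer. Average replicate wells and test D, protein culture minus buffer culture, across days. Report the interference I, sterile protein minus sterile buffer, on its own. Buffer cultures must stain clearly above the blank for inhibition to be detectable.

**2. Suppose both cultures stain equally, but the sterile protein wells are darker than either. Has attachment been prevented?**

There is no evidence of that. A background cannot exceed the total that supposedly contains it. Subtracting it would produce negative biofilm, and rounding up to zero would falsely suggest complete prevention. Report no detectable change in staining and disclose the interference.

**3. What if the cultures do differ?**

Extra dye retention cannot explain a clearly negative D. A positive D smaller than I could come from the protein itself, so check attachment by microscopy.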